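When does a poor result mean that you simply tried too hard? Bacteria strongly induced to make the fluorescent protein smURFP turn out mostly chains lacking the necessary pigment, probably because protein synthesis outstrips pigment synthesis. With less inducer, a larger share of the chains carry it.

Implant coatings offer another example. Water-loving polymer grown without restraint can worsen the scarring it was meant to prevent, probably by making the surface rough, while a very thin layer of the same polymer works. The mechanisms differ, but in each case someone testing only the forceful version would blame a perfectly good material.

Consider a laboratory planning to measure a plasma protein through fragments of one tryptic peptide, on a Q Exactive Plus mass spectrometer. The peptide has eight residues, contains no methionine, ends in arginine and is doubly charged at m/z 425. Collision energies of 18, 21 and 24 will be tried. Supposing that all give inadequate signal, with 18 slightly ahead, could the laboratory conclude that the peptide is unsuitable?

The verdict would rest on a narrow band of settings, with the mildest in front. That is how a process looks once added effort has begun to cost product. Collision energy corresponds to the inducer or the polymer growth, and measurable fragments to the working material. Short peptides probably split so easily that further energy mostly ruins those fragments. The test would therefore understate what this peptide can deliver, and could not justify rejecting it.

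The customary "normalized" energy of 27 converts to about 21 here. But on this instrument, short, doubly charged, arginine-terminated peptides near m/z 400-460 usually perform best at a direct setting of 10-12, roughly half that. The laboratory should begin at 10, the lowest available, and move up two units at a time until signal clearly weakens, without waiting for a rise that may never come. It should then judge the peptide in plasma digest, using an interference-free fragment at that fragment's best energy.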